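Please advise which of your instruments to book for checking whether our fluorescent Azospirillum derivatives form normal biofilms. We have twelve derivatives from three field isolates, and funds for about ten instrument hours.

I don't run a facility, but I'd book a confocal for about nine hours and an absorbance and fluorescence plate reader for one. A construct may alter architecture in just one isolate, even with normal growth and biomass. Yours may be fine, but image every derivative you'll use.

- Screen all twelve against their own parents by crystal violet, with six wells each in three independent runs. Read growth and fluorescence first, then the stain at 570 to 590 nm. Incubation and staining cost no instrument time.
- Image those that pass beside their parents in three independent runs. Give all the same stain, spectrally separate from your labels, and compare clumping, thickness and coverage in about five quick stacks each. Reject any that consistently differ beyond replicate variation.

If confocal time runs short, widefield will do for attachment, coverage and obvious clumping. Pilot the parents first, since Azospirillum biofilm formation depends strongly on the medium and nitrogen source.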